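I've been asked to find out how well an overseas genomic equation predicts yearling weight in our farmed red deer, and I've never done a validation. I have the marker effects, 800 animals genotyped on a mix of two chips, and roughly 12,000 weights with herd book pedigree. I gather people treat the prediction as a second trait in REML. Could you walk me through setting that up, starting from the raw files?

Yes, the genetic correlation between the prediction and yearling weight estimates its accuracy.

Start with the genotypes. In PLINK, put both chips on the same map and match alleles to the effect file, checking strand and which allele was counted, since flips silently ruin predictions. Drop animals and markers with call rates below about 90%, check parentage, and impute to the equation's markers with Beagle or FImpute. Multiply each allele dosage by its effect and sum per animal, which PLINK's score function does. Plot scores by chip to catch artefacts, and exclude any animals used in the overseas training.

Next, remove pedigree duplicates and loops, screen the weights for errors, and form herd, year, sex and mob groups. Make one file with a row per animal, keeping all 12,000 weights and marking absent scores as missing.

In ASReml, WOMBAT or BLUPF90, fit contemporary group, age, dam age and any wapiti proportion for weight, and a mean plus the same breed term for the score. Give both a pedigree animal effect, and test a maternal effect for weight. Run each trait alone for starting values, then together. The score's heritability is one in theory, but imputation, sample ID and pedigree errors can pull it well below that, so recheck those if it is low. Estimate both residual variances and, if some deer have both a score and a weight, the residual covariance, since forcing that noise into the genetic terms can bias the accuracy. Start the score's residual at 5% or more of its variance. If it converges to zero, fix it at a tiny value and drop the residual covariance.

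Report the correlation with its standard error, probably around 0.1, the score's heritability, and the genetic covariance divided by the score's genetic variance, which should be near one if the scale transfers.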